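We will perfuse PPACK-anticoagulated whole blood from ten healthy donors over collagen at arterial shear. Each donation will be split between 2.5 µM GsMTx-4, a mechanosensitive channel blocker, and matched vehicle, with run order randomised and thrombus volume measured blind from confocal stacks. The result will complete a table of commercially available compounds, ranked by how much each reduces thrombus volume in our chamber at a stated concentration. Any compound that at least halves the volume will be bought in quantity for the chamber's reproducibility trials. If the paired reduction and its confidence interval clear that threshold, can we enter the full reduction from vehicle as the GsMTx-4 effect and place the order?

What is the table claiming? It says how much a purchasable compound reduces thrombus volume in this chamber at a stated concentration. I will judge the risks against that claim.

Does specificity worry me? GsMTx-4 partitions into lipid membranes and affects more than one kind of channel. Some of the reduction might therefore have nothing to do with Piezo1. That would matter if the entry assigned a mechanism. It does not. An effect through another route is still an effect of the compound, so I see nothing to subtract.

Could the anticoagulant mislead me? PPACK inhibits thrombin and leaves calcium at physiological levels. The result therefore describes platelet deposition with little thrombin activity. Both arms share that condition, and it is part of the assay being ranked. What about peptide lost to plasma proteins, cells or tubing? That could lower the free concentration. But the table reports the effect of the added dose, and such losses are already included in it.

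Could the comparison itself be biased? Splitting each donation controls for donor differences. Randomised order guards against blood ageing favouring one arm. Matched vehicle covers solvent and dilution. Blind measurement guards against selective thresholding. Are ten donors enough? The confidence interval will show that, since a noisy result would struggle to clear the threshold.

Is the purchase a bigger leap than the data allow? I do not think so. The compound will be used in the same chamber for the same kind of measurement. Picking winners can slightly flatter an estimate, but requiring the interval to clear the threshold makes a wrong purchase unlikely.

So my answer is yes, and I am confident of it. If the whole interval shows at least a halving, enter the full paired reduction, with its interval, as the effect of 2.5 µM GsMTx-4. Then place the order.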